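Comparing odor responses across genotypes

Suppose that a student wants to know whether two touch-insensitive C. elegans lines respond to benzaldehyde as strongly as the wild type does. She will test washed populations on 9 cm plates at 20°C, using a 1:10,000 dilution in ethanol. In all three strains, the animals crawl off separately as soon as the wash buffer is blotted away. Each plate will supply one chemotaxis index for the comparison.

Present the odorant immediately, as in the conventional population assay. A delayed start is worth adopting when washing leaves a strain gathered in clumps. The mutant mec-4(u253), for example, stays clumped for about 15 minutes, and comparisons involving it can be run by giving every strain that long to spread out first. Touch insensitivity alone does not establish that another line will do the same. What matters is how the washed animals behave, and all three of these strains separate upon blotting. The student has nothing to wait for.

Begin with unseeded plates from one batch, and mark two points on opposite sides at equal distances from the middle. Wash each population in the same way to remove its food. Just before loading a plate, apply 1 µL of 1 M sodium azide at both points, so that animals will be immobilized where they arrive. Add 1 µL of diluted benzaldehyde at one point and 1 µL of ethanol at the other. Place the worms in the middle, blot them, and start the timer.

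Allow the same running time for every plate, staggering the starts if counting will be slow. At the end, center a stereomicroscope field on each point in turn and count the paralyzed animals within it. The index is the difference between the odor and control counts divided by their sum. It runs from −1, when all counted animals are at the control, to +1, when all are at the odor.

Two further records make this number interpretable. The proportion of loaded animals that were trapped shows whether an index rests on too few worms to trust. Plates carrying ethanol at both points show whether the animals favor one side regardless of odor.

The student should therefore run replicate plates of all three genotypes with benzaldehyde present from the outset.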